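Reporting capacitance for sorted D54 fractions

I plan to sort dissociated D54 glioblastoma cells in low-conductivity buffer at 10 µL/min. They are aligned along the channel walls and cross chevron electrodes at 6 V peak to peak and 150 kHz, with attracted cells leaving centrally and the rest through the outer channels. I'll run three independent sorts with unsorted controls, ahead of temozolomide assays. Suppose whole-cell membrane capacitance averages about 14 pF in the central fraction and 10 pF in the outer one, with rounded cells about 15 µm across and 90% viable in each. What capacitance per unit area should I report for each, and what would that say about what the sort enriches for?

Report about 2.0 µF/cm² (20 mF/m²) for the central fraction and 1.4 µF/cm² (14 mF/m²) for the outer one. The sort enriches centrally for cells with roughly 40% higher specific membrane capacitance.

These values come from dividing 14 and 10 pF by the area of a 15 µm sphere, πd², or about 707 µm². Dielectrophoretic force also depends on size, but explaining this gap would require central cells about 18% wider, and your fractions match in both diameter and viability. Since smooth membrane contributes roughly 1 µF/cm², the higher value most likely reflects more folds and microvilli. The temozolomide assays will show whether that trait accompanies resistance.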